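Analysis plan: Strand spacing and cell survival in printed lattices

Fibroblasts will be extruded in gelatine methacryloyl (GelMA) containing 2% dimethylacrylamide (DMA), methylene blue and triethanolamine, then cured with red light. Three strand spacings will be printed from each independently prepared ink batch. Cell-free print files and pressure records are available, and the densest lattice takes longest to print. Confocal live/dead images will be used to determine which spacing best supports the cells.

**Processing requirements.** Printing, curing and washing will take place at 4 °C. DMA is far more damaging to warm cells, so slower prints could otherwise appear to be worse designs. Exposure also continues after setting, when most monomer may remain unreacted, so faster printing with warm rinses would not suffice. Lattices will receive two ten-minute cold washes, each using 3 mL per 50 µL of gel, and fresh medium before reaching 37 °C.

**Material checks.** If pressure is excessive, GelMA will be lowered from 4% to 3% throughout, and the slower cure rechecked. Cell-free lattices must withstand an hour at 37 °C. Because prior chilling stiffens some GelMA gels, all designs will spend equal time cold before illumination. Stiffness will be measured, including in room-temperature controls.

**Outcomes.** Live cells divided by total cells will be compared within batches on days 0, 1 and 7. Day one will capture delayed death, and day seven will capture recovery and spreading. Cold protection has limited supporting evidence, so the controls will check its benefit here.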